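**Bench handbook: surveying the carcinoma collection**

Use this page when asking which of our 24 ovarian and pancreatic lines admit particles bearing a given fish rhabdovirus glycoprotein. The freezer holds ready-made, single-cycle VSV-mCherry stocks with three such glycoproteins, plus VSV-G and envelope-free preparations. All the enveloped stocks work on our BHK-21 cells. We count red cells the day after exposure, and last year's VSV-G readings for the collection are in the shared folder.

1. Expose equal cell numbers of all 24 lines to every envelope, adding a broad control with another receptor. Last year's failures may resist only VSV-G entry.
2. Set cutoffs from replicate, dose-matched envelope-free wells, because backgrounds differ between lines.
3. Recount negatives at 72 hours to catch slow signals, and dilute saturating doses tenfold until counts respond to dose.
4. Retain any line reproducibly positive with any glycoprotein. That establishes a working core, so its negatives suggest entry blocks. Verify single positives by antibody blocking or receptor knockdown.
5. Label wholly negative lines unresolved, since placing their block needs an independent entry assay.
6. Convert red fraction p to m = −ln(1 − p), then to T = (m − m_background)/stock volume. Record log10(T_line/T_BHK-21) for each stock, or an upper bound if undetected. Avoid VSV-G ratios, which rise whenever VSV-G enters badly.
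7. Repeat surprising results, because this scoring is untested and the evidence behind step 4 is slim. Claim only entry, as the parent virus may not replicate in these cells.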